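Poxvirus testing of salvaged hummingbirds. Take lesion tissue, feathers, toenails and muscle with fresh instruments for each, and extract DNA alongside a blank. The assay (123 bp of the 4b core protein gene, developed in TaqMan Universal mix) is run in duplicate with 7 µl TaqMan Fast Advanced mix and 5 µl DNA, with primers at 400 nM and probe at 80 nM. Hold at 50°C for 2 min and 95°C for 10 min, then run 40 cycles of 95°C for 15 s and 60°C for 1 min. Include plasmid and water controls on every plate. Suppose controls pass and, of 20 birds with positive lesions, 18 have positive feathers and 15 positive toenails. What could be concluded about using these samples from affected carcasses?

Both feathers and toenails are usable for detecting poxvirus DNA in carcasses with pox lesions. Taking lesion tissue as the reference, feathers detected 90% of positive birds (95% confidence interval roughly 70 to 97%) and toenails 75% (roughly 53 to 89%). A positive result from either supports the diagnosis, but a negative does not exclude it, since feathers missed two birds and toenails five.

Feathers did somewhat better, although 20 birds are too few to establish that they are the more sensitive sample. The results are paired, and even the most favourable split, with three birds positive by feather alone and none by toenail alone, gives an exact two-sided P value of 0.25.

The change from Universal to Fast Advanced mix might give pause, but it would need to cause substantial loss of amplification or spurious signal to alter this reading. Both mixes support the same hydrolysis probe chemistry, and a full minute at 60°C is ample for a 123 bp product. The plasmid and all 20 lesions amplified, the negative controls stayed clear, and every sample type was run in the same mix. The detection rates therefore stand for the assay as performed.

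Fresh instruments and clean extraction blanks make laboratory carryover an unlikely explanation. Viral DNA on a feather or nail may have come from the bird's own lesions, which still serves to identify an affected carcass, though it does not demonstrate replication at that site or infectious virus. These rates apply to birds with lesions, as those were the birds compared.

For routine work, test lesion tissue when it can be taken. Where it is unavailable or the specimen must be kept largely intact, feathers are a reasonable first choice, with toenails as an alternative. Follow up a negative result from a suspect bird with lesion tissue where possible.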